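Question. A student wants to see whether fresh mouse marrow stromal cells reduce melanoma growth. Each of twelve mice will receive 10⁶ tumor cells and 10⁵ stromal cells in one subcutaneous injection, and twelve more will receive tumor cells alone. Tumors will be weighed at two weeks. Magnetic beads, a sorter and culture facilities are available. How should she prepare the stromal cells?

Model answer. Relying on a single dose raises the possibility of missing an effect that weakens when too much is given. Marrow stroma can behave that way, for unknown reasons, suppressing little at equal numbers with tumor cells and not at all at twice as many. A null result there calls for fewer cells.

That difficulty requires a high stromal dose, however. Hers works out at one per ten tumor cells, the recommended starting point, where a simple preparation can suppress clearly. She can therefore proceed in the ordinary way: flush the marrow, remove CD45-positive cells with beads, count the viable remainder and inject it fresh. Sorting and expansion can wait. Since laboratories report mixed outcomes, her planned comparison with tumor-only mice is the check that suppression occurs in her hands.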